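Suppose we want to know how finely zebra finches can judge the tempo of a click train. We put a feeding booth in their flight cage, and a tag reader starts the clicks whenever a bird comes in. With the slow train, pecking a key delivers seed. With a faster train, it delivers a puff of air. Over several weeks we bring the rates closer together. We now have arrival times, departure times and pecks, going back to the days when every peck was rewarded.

Now, what does it mean when a finch doesn't peck? On a fast train we call it a hit, and on a slow train a false alarm. But a bird that just flits through doesn't peck either, whatever is playing. Count those visits and both rates climb towards one. By simple arithmetic, if a fifth of visits are like that, an unbiased bird's true d′ of 1 looks like about 0.8, and you overestimate its threshold.

So begin with a histogram of safe-visit durations from the early days, separating visits with and without pecks. You are looking for a narrow spike of brief, peckless visits beside a broad feeding hump. If there is no spike, don't filter. If there is, choose a cutoff that covers it, with almost no pecks below. Take it from your own booth, and fix it before you see any d′.

Remove every visit under that cutoff, fast or slow, peck or no peck. Longer visits without pecks stay in.

For each bird and tempo difference, take the peckless visits plus 0.5, and divide by the visits plus 1. Fast trains give you H, and slow trains on the same days give you F. With z as the standard normal quantile, d′ is z(H) − z(F), and the threshold is where it crosses 1. Follow the criterion, −[z(H) + z(F)]/2, as well, because animals hold back more as things get harder.

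Here is the catch. A finch may leave quickly precisely because it recognised the fast train. Suspect that if you removed a larger share of punished visits. Filtering should mostly reduce false alarms, so distrust it if hits collapse. Try cutoffs on either side, and always show thresholds with and without exclusion.

Finally, look for slower pecks on punished visits, which suggest discrimination your counts missed, and rerun an easy pair to confirm that the birds still follow the rule.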